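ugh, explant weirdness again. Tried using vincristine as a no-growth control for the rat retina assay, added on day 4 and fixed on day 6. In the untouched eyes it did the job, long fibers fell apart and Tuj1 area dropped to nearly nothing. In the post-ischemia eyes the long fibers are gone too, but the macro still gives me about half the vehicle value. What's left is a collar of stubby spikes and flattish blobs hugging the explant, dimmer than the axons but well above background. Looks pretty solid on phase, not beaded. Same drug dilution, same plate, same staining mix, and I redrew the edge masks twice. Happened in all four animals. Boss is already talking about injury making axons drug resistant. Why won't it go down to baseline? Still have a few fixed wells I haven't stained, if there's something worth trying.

My bet is that the collar is reactive glia. After ischemia, more Müller cells and astrocytes migrate out, and some express βIII-tubulin, so your macro counts them. Vincristine on day 4 wouldn't remove cells already there, and dim, flat, unbeaded shapes fit. The long fibers died in both groups, so this isn't evidence of resistant axons.

Split the spare wells, including vehicle if possible:

- Stain for Tuj1, GFAP and DAPI. Tuj1 within GFAP-positive blobs and spikes would confirm it, even without nuclei, since glial processes can extend from cells inside the explant. Add Iba1 if you can, since microglia and macrophages are the next candidates.
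- Run one ischemic well without primary. Anti-mouse secondary can bind rat IgG that leaked in after ischemia, in which case use a rat-adsorbed one.
- Stain another for neurofilament. Positive spikes lacking glial markers would suggest real axon stumps.

The collar probably inflates your ischemic vehicle values too, so reanalyze every group, blinded, by counting thin, continuous, GFAP-negative fibers crossing a ring at one fixed distance, say 200 µm. That should bring vincristine near baseline and may save this dataset. Distance alone may not exclude glia, so counts from wells without GFAP are provisional. Axons often run along glia, so resolve overlaps by confocal rather than deleting GFAP-positive pixels.

Next time, co-stain throughout and report glial area separately. Add vincristine at plating for a true no-growth control, and give each injury group its own baseline.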